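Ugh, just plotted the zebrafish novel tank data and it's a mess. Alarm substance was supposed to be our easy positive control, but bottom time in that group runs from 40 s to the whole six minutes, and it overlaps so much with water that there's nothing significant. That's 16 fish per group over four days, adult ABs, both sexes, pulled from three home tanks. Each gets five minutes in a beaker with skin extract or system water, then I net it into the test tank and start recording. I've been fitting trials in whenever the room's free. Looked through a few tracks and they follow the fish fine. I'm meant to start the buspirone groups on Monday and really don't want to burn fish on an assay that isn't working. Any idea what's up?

My best bet is the beaker and netting. Both are stressors, so they can send controls to the bottom, and you then record in clean water, after the first five minutes of the alarm response. Exposure beforehand can work, but I'd transfer gently by cup, with minimal carryover, and change the test water between fish. Use separate gear for each treatment, since a shared net can dose your controls.

Next I'd suspect the extract, which varies among donors and loses activity sitting warm. Make one pooled batch, freeze single-use aliquots and keep them on ice once thawed. Third is the schedule, since time of day, feeding and whoever just used the room all add noise. Book a fixed three or four hour slot, let fish settle in the room for an hour, and balance treatments across sex and home tank each day.

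Before using more fish, replot by minute, because a six-minute total can hide controls starting to explore while alarmed fish stay down. Score freezing and erratic swimming too, as they often show alarm better. Then color the points by day, time, sex and tank, looking only for big patterns. Controls that stay down point to handling or carryover, an effect that fades with extract age or changes by batch points to the extract, and both groups shifting together points to timing or housing.

Then pilot about eight fish per group with those fixes, looking for obvious separation rather than significance. If it's still muddy, run extract through tubing into the tanks of a few settled fish. No darting or freezing within a couple of minutes means you need fresher or stronger extract, while a clear response implicates the exposure and transfer.

I'd hold Monday's full run until a pilot works. Buspirone should reduce bottom time, though, so if your water controls reliably dive and then gradually explore, the assay itself is probably fine and you can go ahead while sorting out the extract.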